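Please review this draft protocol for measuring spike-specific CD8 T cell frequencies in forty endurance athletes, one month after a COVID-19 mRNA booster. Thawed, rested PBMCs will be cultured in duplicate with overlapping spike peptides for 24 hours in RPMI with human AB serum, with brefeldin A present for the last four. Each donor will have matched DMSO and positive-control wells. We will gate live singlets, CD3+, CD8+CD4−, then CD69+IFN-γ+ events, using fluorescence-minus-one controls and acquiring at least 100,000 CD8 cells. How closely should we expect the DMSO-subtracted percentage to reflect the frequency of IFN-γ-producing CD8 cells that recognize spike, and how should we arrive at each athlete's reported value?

We want each counted event to be a CD8 cell that made IFN-γ because its receptor recognized spike. Once the peptides enter the well, they are presented to both CD8 and CD4 cells, and a month after a booster we expect both to respond. For twenty hours secretion is unblocked, so IL-2 and IFN-γ accumulate and can prompt monocytes to supply further cytokines, including IL-12 and IL-18. These can induce CD69 and IFN-γ in cells that never recognized spike, especially MAIT cells, many of which are CD8-positive, and some γδ and conventional memory cells.

When we add brefeldin, those bystanders retain their IFN-γ and pass every gate we have drawn. Can we subtract them with DMSO? That well had no spike response to start the cascade, so it removes only spontaneous activity. Fluorescence-minus-one controls cannot help either, because the staining is real. Meanwhile, true responders that secreted early and have subsided by hour twenty go uncounted. We thus have errors in both directions, varying by donor, with no reason to cancel.

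Counting worries us less. At a frequency of 0.1%, 100,000 CD8 cells give us a hundred events and about 10% sampling error. Resting, viability gating and positive controls reasonably cover thaw damage. But at such low frequencies, even a small responding fraction of a MAIT population making up several percent of CD8 cells could rival the true signal.

As drafted, then, we risk a precise number that substantially misstates spike recognition, by an amount we cannot recover afterward. We should shorten stimulation to about six hours, with brefeldin added after the first hour, to capture early producers and curtail the cytokine relay. We should also stain to exclude Vα7.2-positive, CD161-high MAIT cells and γδ cells. Each athlete's value is then the mean of the spike duplicates minus matched DMSO, as a percentage of conventional CD8 cells.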